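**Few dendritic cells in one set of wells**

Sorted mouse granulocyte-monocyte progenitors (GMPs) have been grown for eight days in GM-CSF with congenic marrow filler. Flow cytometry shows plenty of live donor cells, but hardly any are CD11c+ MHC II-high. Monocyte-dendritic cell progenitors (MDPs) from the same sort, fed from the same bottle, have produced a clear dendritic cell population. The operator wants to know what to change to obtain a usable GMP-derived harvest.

**Likely cause:** The culture is too young. MDP-derived dendritic cells peak by about day 7, but those from GMPs peak after the second week. Scarcity on day 8 does not indicate failure.

**Remedy:** Keep the plates and reschedule them as a three-week culture. Exchange half the medium for fresh GM-CSF medium every three to four days, aiming to collect on days 16–21. Pipette off floating and loosely attached cells gently, then sort live, donor-marked, CD11c+ MHC II-high cells.

**What will not help:** Two extra days are too few. The lag appears intrinsic, so seeding more cells or omitting filler will not remove it. Raising GM-CSF above roughly 10 ng/mL reportedly affects yield without changing timing.

**Confirmation:** Most late GMP-derived dendritic cells should stain for CD32b, provided your CD16/32 block does not mask it. Because the schedule rests on one laboratory's work, check spare wells on days 14, 17 and 21. Multiply live cells by the donor fraction and by the dendritic cell fraction among donor cells, and adopt the day with the largest product.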